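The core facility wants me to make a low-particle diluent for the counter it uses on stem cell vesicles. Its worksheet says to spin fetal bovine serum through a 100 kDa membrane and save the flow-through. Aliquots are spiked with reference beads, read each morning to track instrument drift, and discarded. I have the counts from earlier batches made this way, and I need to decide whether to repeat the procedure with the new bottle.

A snap verdict that this filtrate is too poor in protein would misjudge its purpose. Filtering at 100 kDa does remove most serum protein and much growth factor activity, which matters when stem cells must multiply in what remains. These aliquots only carry beads into a counter and then go to waste, so there is no growth to slow. I need a low background and consistency with previous batches. I will follow the worksheet, read an unspiked blank, and compare bead counts in the old and new diluent before handing it over.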